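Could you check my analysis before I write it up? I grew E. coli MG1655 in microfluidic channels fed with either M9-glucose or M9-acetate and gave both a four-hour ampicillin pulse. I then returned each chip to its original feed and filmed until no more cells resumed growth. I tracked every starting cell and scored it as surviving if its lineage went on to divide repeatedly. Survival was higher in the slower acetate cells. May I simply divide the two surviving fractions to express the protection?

Yes, you can use that ratio. Comparisons like yours can go wrong when cells treated with a β-lactam in minimal medium are transferred to rich agar for counting. Wall-damaged survivors, particularly those that were growing fast, may die there and make slow growth look more protective than it is. Your cells recovered in place in their original liquid feed, so that transfer never happened. Requiring repeated division also excludes cells that look intact at washout and burst soon afterward.

Proceed with the standard analysis.

1. For each chip, divide the number of starting cells with a surviving lineage by the number present when the drug arrived. Count each lineage once.
2. Divide the acetate fraction by the glucose fraction.
3. Give a confidence interval that treats independently grown cultures as the replicates, and show the raw counts, since few survivors mean an imprecise ratio.
4. State the dose, exposure time and length of follow-up.

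You can report the result as relative survival in acetate versus glucose under this treatment.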